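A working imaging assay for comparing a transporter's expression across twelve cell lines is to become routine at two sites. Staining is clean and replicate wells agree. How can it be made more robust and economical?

Confirm the ranking once, concentrate on agreement between days and sites, then cut costs.

1. Share authenticated, mycoplasma-free cell banks, and fix passage range and confluence, which both affect transporter expression.
2. Stain all twelve lines once with an antibody against another epitope. Accessibility may differ between lines, so even clean, reproducible staining could misrank them. Settle disagreements by targeted mass spectrometry.
3. Put high, low and negative lines on every plate for normalization and pass limits.
4. Use the same antibody and serum lots and analysis pipeline, with flat-field correction on each microscope.
5. Titrate the antibody down to the lowest concentration that preserves differences between lines, and trim volumes, wells and fields. Move to 384 wells only with automated dispensing.
6. Run all twelve lines at both sites on three days, aiming for matching rankings and CVs below about 20%.

Exchange one stained plate before that run, since that separates imaging differences from culture and staining differences.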